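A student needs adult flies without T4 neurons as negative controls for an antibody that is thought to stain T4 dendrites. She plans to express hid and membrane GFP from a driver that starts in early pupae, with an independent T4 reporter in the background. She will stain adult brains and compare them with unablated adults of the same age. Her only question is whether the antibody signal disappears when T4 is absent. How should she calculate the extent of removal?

Start with what the antibody encounters, which is the material in the brain at fixation. Reporter brightness reflects how much labeled T4 material is there, scaled by imaging conditions. A neuropil counterstain in the same region and depth provides a reference for those conditions. Dividing mean reporter signal by mean counterstain therefore gives a value that can be compared between brains, and the fraction remaining is the ablated value divided by the control value. The independent reporter covers any cells that the killing driver missed.

Next, decide at which age that fraction must be small. Dendritic signal lingers for days after hid expression begins in pupal T4, so adult images overstate removal during development. This would matter if she were claiming that some pupal event proceeds without T4.

Her antibody, however, is applied only to adult tissue, and she makes no developmental claim. How quickly the cells disappeared does not enter the calculation. She should confirm loss in adults, as planned, and go ahead with the staining without a pupal time course.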